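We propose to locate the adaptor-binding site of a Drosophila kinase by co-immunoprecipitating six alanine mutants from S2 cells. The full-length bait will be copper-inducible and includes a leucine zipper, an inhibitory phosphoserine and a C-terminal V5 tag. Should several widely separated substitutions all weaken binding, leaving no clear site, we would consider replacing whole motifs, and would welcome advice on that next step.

Review. Both the scan and its fallback assume that a mutation removes only the contact at which it is aimed. Because a protein's activities are interdependent, an alteration often impairs others, and the target takes all the blame. Parasitologists have a comparable problem with a gene deletion used to make male malaria parasites sterile: the line also fares unexpectedly badly in mosquitoes, possibly from a second, developmental defect.

Scattered hits here could mean that several substitutions push the kinase into its inhibited state. The map would then contain false contacts, and larger replacements would inherit the ambiguity. This is conjecture for the fly protein, but human GEF-H1 shows that it can happen. Its S399A mutant fails to bind IKKε because phosphorylation increases at the remote inhibitory site S886.

Before replacing motifs, I recommend remaking wild type and all six mutants with the inhibitory serine changed to alanine, giving fourteen constructs. Run them together, quantify adaptor and site-specific phosphorylation against bait, and compare each mutant with its matching parent. Treat hyperphosphorylated mutants whose doubles recover as probably regulatory. Pursue as contacts those that fail on both backgrounds, after checking their folding.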